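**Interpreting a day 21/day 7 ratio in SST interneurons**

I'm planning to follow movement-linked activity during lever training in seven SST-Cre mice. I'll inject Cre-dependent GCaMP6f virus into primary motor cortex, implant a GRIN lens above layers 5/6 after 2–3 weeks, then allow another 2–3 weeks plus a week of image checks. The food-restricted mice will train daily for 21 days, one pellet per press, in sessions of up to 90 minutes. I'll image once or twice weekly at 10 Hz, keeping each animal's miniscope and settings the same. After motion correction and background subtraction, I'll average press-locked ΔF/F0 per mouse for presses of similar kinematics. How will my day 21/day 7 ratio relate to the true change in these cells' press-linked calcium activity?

Suppose the ratio turned out to be wrong despite stable settings, good motion correction and matched presses. The likeliest unseen step would be the conversion of calcium into fluorescence, which must be similar on days 7 and 21.

One candidate is cumulative bleaching. Only about two to four imaging sessions separate the start of the day 7 recording from the day 21 recording, with days between them for virally expressed GCaMP to be replenished. Losing some indicator also reduces ΔF and F0 together, so the effect largely cancels after background subtraction. Imperfect subtraction leaves some sensitivity: if residual background made up a fifth of F0, a 10% loss of indicator would lower ΔF/F0 by only about 2%. Mimicking a substantial decline would require severe, lasting dimming, which is unlikely on this schedule and would be obvious in the raw images.

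The opposite candidate is rising expression or a changing preparation. Excess GCaMP can buffer calcium and impair cells, and tissue beneath a new lens takes time to settle. Here, however, day 7 falls roughly six to eight weeks after injection and four to five weeks after implantation. The steepest rise in expression and most healing should be over, and the comparison spans only two further weeks. Significant overexpression would usually show as filled nuclei and slower transients, both of which can be looked for in the recordings.

Neither route is likely to dominate. The day 21/day 7 ratio should track the direction and approximate size of the true change in press-linked calcium activity, with a ratio well below one indicating a real decline and one well above it a real increase. Because GCaMP6f is nonlinear and the signal is measured against baseline, the ratio describes relative press-linked calcium responses and should not be read as an exact fold change in firing rate.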